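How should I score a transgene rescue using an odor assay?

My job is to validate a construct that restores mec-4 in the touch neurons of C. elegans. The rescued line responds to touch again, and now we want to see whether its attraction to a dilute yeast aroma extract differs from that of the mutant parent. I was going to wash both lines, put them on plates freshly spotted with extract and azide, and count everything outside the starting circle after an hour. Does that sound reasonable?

Change the timing first. Washed mec-4 worms stay clumped for about 15 minutes. If your construct cures that, the rescued line gets a head start on the fresh odor, which could masquerade as altered smelling. Omitting the starting circle won't remove that advantage.

Give both lines 15 minutes on unspotted plates and confirm that they have dispersed, as this estimate rests on one allele. Add extract and solvent, then azide at both spots 5 minutes later. After an equal period of over 2 hours, count only the worms trapped there and use (odor − control) / (odor + control).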